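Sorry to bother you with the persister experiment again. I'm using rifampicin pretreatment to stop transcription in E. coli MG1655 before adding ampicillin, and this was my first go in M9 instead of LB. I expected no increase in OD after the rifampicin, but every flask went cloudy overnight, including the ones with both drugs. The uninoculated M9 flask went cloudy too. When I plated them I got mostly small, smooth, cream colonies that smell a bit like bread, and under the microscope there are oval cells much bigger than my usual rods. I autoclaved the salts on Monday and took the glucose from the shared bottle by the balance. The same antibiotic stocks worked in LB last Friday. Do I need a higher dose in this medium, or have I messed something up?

You don't need a higher dose. This looks like yeast in your medium, most likely from the shared glucose. Large oval cells, cream colonies and a bready smell all fit, and neither rifampicin nor ampicillin will stop yeast. The cloudy uninoculated flask shows that it came in independently of your E. coli. It's a common mishap, and that control was exactly the right one to include.

Autoclave the cultures and that batch of M9, and disregard this run. Label the shared bottle as suspect and tell the others who use it, since it may never have been sterile. Make your own 20% glucose, pass it through a 0.22 µm filter and store it in small sterile aliquots. For fresh M9, add it to cooled, autoclaved salts at 0.2 to 0.4%, with separately sterilised magnesium sulfate at 2 mM and calcium chloride at 0.1 mM.

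To confirm the source, spread 100 µl of the old glucose on LB agar and incubate at 30 °C for two or three days. Plate the salts, water and other additions too, as they're the next suspects. If they're all clean, look to the flasks and pipettes. Meanwhile, incubate some of the new complete M9 for 48 hours. If you need to start sooner, replace every component and run the blank alongside.

For the repeat, grow the preculture in M9 too, from a fresh colony, so that the cells are adapted. Expect a doubling time of roughly an hour or a little more, and start treatment at the same growth phase as in LB. Keep your existing doses, protect the rifampicin from light, and include untreated and single-drug flasks. OD can creep up briefly after rifampicin, so judge survival by colony counts, washing the drugs out before plating and sampling just before the ampicillin for your baseline.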